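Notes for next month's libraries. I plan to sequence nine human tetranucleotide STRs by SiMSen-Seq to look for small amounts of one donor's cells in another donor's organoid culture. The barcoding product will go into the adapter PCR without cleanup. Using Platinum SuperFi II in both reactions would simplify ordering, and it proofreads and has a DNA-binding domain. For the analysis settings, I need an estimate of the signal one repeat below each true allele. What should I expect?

With that plan, I should expect something like 10% n−1 stutter in raw reads and around 3% after UMI consensus, averaged over loci. That is about double what I would get by barcoding with Phusion Hot Start II in its own buffer, where the figures are roughly 5% and 1–2%. The difference matters whenever the second donor's allele is one repeat shorter than the main donor's.

The features I was shopping for don't separate these products, since Phusion also proofreads and has a binding domain. Fidelity tells me about wrong bases, while stutter comes from strands slipping. Nor will consensus even things out. It lowers both backgrounds about threefold, so on average the gap stays.

For these two products, barcoding is the step to change, and SuperFi II can stay in the adapter PCR. I can't assign the benefit to the enzyme alone, because the buffer and hot-start reagent differ too, so I will copy the complete setup.

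1. I will make each 10 µL barcoding reaction with 0.1 U Phusion Hot Start II, its buffer at 1X, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs, 40–100 nM of each primer and 1 ng DNA.
2. I will heat to 98 °C for 3 min, run four cycles of 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s, and finish at 72 °C for 30 s.
3. I will move 8 µL into a 25 µL SuperFi II adapter PCR and run 27 cycles.
4. Using one donor of known genotype, I will divide n−1 reads by parent allele reads before and after consensus, skipping positions occupied by a true allele.
5. I will record the fraction of reads assigned to STRs, since some barcoding products give almost none.

Any alternative product or new lot will get the same control with the adapter mix unchanged. I am adding Phusion and its buffer to the order.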